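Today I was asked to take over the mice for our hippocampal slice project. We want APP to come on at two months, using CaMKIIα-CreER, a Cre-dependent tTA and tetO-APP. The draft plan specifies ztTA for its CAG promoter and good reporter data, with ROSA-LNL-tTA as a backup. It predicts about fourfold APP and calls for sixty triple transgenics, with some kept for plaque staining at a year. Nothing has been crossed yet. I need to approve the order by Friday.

I am reversing the order of those two lines. With a neuronal CreER and this responder, ROSA-LNL-tTA should give around two to three times endogenous APP, whereas ztTA may give no detectable transgene. The fourfold prediction treats a better promoter as a multiplier. But Cre has to excise the stop, tTA has to accumulate, and the responder has to answer. Success with a reporter does not establish that all three will happen in our mice. If we used ztTA, my working estimate would be onefold, meaning mouse APP alone.

The sixty animals can wait until I have done the following.

1. I will breed roughly four mice for each of five groups: nontransgenic, tetO-APP alone, converter with tetO-APP, heterozygous triples without tamoxifen, and heterozygous triples with it.
2. I will check that our mice tolerate 180 mg/kg intraperitoneally for five days running, since even young adults can die. I will dose at eight weeks and take cortex and hippocampus two weeks later.
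3. I will look for human APP with 6E10, loading a known positive lysate so that I can trust an empty lane.
4. I will measure total APP with Y188 against standards from 0.5 to 4 times endogenous. Each APP/GAPDH ratio gets divided by the average ratio of the nontransgenics.
5. I will read leak from the undosed triples, because a Cre reporter may misrepresent APP leak.
6. If dosed triples are blank, I will assay excision and tTA transcripts, or move to another converter.

Even success may not deliver the plaque arm. Doubling or tripling APP may serve the slice work, but plaques within a year generally take five- to tenfold, depending on the mutations.

I should also tell the team that the ztTA concern comes from one laboratory and has no known mechanism. Our own stock could behave differently, and adding it to the pilot would show that.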